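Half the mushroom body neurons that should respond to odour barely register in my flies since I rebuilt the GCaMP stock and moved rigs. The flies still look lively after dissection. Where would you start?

I'd start by imaging old-stock flies on the new rig, alongside the rebuilt ones. If only the rebuilt flies fail, it's genetic, and if both do, it's the setup.

- Odour delivery is my first suspect after a move. Check flow and timing at the fly with a photoionisation detector, use fresh odorants, and keep the antennae dry.
- The rebuild may have changed the GCaMP variant, copy number or driver. Dim resting fluorescence points here, so verify the genotype and recross from the parents.
- The new optics may lose weak signals. Match wavelength (about 920 nm for two-photon), power at the sample and frame rate.

If the old stock is gone, depolarise with high-potassium saline. Strong responses throughout point to odour delivery. Bear in mind that only about 5 to 10% of Kenyon cells normally answer a given odour.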